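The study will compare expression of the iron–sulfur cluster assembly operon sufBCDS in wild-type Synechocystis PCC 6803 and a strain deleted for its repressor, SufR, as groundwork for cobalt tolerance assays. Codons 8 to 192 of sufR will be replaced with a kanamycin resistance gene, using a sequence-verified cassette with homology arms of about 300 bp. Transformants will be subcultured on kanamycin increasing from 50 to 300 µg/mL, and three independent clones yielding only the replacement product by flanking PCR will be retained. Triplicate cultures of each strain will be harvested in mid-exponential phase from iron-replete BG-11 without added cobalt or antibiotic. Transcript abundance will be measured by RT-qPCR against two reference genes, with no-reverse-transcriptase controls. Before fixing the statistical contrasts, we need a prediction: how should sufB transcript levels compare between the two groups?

SufR represses sufBCDS most effectively when it carries its iron–sulfur cluster. Iron-replete, exponentially growing wild-type cells should therefore hold the operon well below its maximum, leaving room for an increase. Replacing codons 8 to 192 removes 185 residues, including the DNA-binding domain, so no functional repressor should remain.

One risk is incomplete segregation, since Synechocystis carries roughly ten or more chromosome copies and a residual sufR allele could repress in trans. However, escalating selection followed by flanking PCR should reveal even one wild-type copy in ten, particularly as the shorter wild-type product would normally amplify well. Three clones lacking that product are unlikely to retain meaningful repression, and a fully segregated deletion cannot revert when kanamycin is withdrawn. Inherited SufR protein is also negligible, because ten doublings dilute it about a thousandfold and segregation takes considerably longer.

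A second risk is a local effect of the cassette, because sufR and sufB are transcribed divergently from neighbouring promoters. To reverse the prediction, the replacement would have to disable the sufB promoter. The design retains the intergenic region and the first seven codons, and the homology arms restore the sequence they cover, so this is unlikely. Outward transcription from the cassette could alter the size of the increase, but would tend to add to it.

A third is unintended iron limitation, which would derepress the wild type and narrow the difference. BG-11 supplies roughly 20 µM iron, whereas 5 × 10⁷ cells per mL at a few million atoms each contain well under 1 µM, so exhaustion is not expected.

The sufB transcript should therefore be higher in the deletion strain, plausibly severalfold as a rough estimate, with the downstream genes following. The appropriate contrast is mutant versus wild type on reference-normalised log expression, with cultures nested within clone.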